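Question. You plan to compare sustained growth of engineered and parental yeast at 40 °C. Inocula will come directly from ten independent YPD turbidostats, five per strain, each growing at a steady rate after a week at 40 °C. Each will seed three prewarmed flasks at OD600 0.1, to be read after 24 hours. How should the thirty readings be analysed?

Model answer. One batch is being used to represent long-term performance, which is risky when cells retain a state acquired under other conditions. Yeast newly moved from 30 °C can conceal a heat advantage for a day or two, possibly through inherited enzymes and lipids, and need about seven daily passages to settle.

That requires a recent cooler history, and these inocula have none. They already grow steadily at the test temperature, so the single batch can be analysed as usual.

Flasks from one turbidostat are technical replicates. Average each trio, compare the five means per strain with a two-sided Welch's t-test, and report the difference with its confidence interval.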